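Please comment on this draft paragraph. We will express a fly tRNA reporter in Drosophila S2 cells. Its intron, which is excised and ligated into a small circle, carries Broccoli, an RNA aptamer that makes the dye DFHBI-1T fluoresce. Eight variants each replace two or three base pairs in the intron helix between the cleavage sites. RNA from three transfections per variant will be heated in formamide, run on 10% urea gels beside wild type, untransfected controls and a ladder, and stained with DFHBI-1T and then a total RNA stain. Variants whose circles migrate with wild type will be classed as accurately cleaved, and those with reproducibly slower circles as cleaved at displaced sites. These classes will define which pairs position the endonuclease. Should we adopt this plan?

The plan treats gel position as a record of cleavage position, so the intron needs following from transcript to band. The endonuclease cuts twice, and ligation closes the released intron. The circle retains the junction, which records the cuts, but it also retains the substituted intron bases. Variant circles therefore differ from wild type in sequence even when processing is exact.

Extraction brings along cellular RNA, precursors and linear introns. Untransfected controls and Broccoli staining deal with unrelated RNA, and circles generally migrate quite differently from their linear forms. Variable transfection chiefly changes brightness, which is not the basis of classification. None of these seriously threatens the plan.

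Heating in formamide then melts the RNA, but the strands of a small circle cannot move apart. Once the sample cools and enters the gel, a stable helix can zip up again, and urea does not reliably prevent this. The mutations alter precisely such a helix. A weakened variant could run as a more open ring while wild type stays partly compact, giving a slower band with exactly the same length and junction. This is a risk rather than a certainty, but it would recur in all three transfections, and a ladder would not reveal it. Worse, the pairs most important for helix stability would appear to be those that position the endonuclease, producing a convincing but false map.

Comigration is also inconclusive. Both cuts could shift while preserving length, or a folding difference could offset a small size change. Hotter gels might reduce the structural effect, but they still would not locate the cuts.

The paragraph should not be adopted as written, and confidence in that judgment is high. Keep the gels to show circle production, but classify cleavage by sequencing the ligation junction for wild type and all eight variants, using reverse transcription and outward-facing primers in the unchanged region on the same RNA samples. A slow circle with the wild-type junction counts as accurately cleaved, and only a shifted junction supports displaced cleavage.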